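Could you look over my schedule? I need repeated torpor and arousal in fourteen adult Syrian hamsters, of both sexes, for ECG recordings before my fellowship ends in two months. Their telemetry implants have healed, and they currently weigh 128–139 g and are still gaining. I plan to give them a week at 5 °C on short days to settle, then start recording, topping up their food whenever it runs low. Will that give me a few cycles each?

Probably not, because topping up lets them postpone hibernation for about three months. A controlled shortage should start it in one.

1. Obtain explicit approval for restriction in the cold, as animals that cannot rewarm may die.
2. Extend settling to three weeks, singly housed with eight-hour days. One week appears too short for reliable cycling.
3. Meanwhile, feed about 8–10 g daily, adjusted individually to reach 115–135 g. Your heaviest are nearing 140 g, above which hibernation often fails.
4. On day 21, take away stored food, preserve the nest and feed 10 g. Feed 5 g on day 22, then 3 g daily. Never withhold water.
5. Anticipate first bouts near day 31, and score entry separately from repeated spontaneous arousal.
6. Watch each torpid animal's breathing for five minutes daily. Set weight-loss and bout-length limits for rewarming and refeeding, and get veterinary help immediately if you see no breaths.

Only one laboratory's timings support this, and chow versus seeds is unresolved. Try one food in a few animals, following weight, onset and arousals.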